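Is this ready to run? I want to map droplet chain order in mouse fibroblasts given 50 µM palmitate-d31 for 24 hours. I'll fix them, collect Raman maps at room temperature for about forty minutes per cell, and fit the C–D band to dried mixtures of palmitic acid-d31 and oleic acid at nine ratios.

Most people would worry about droplets being transported during such slow maps, but fixation takes care of that. I'd look harder at the assumption that chemically related standards make good structural standards. A band that reports conformation depends on a molecule's neighbours, so the right compound can still give the wrong shape.

Your nine mixtures may all miss the droplets. This happens with the ordered droplets of palmitate-loaded HeLa cells, probably because the two acids mix imperfectly. For fibroblasts it's only a suspicion, but you could end up mapping ordered lipid as fluid just because a fluid standard fitted least badly.

Run a pilot first with DPPC-d62/DOPC references, which span almost the entire HeLa range and put palmitate-loaded droplets near pure DPPC-d62. Combine 0–8 parts DOPC with one part DPPC-d62 in chloroform, in half-part increments, and dry on calcium fluoride. About ten positions per spot should agree. Go ahead with this series if it also reproduces fibroblast droplets after palmitate with and without arachidonate.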